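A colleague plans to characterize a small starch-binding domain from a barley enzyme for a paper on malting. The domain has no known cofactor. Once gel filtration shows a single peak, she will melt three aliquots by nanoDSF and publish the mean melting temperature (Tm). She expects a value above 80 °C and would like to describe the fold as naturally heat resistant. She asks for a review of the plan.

That mean could credit the fold with stability belonging to the preparation. A fungal cell-wall-binding domain loses its unusually high Tm after Chelex treatment, probably through removal of stray metal, so hers deserves checking. She should mix protein and buffer separately with washed, buffer-equilibrated Chelex (about 50 mg/mL, one hour), remove the resin, and melt treated and untreated triplicates at matched pH and concentration. If Tm drops beyond scatter, she should confirm that 1 mM pH-matched EDTA similarly lowers the untreated value and one equivalent of zinc restores the treated one. With that support, she should publish the treated Tm.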